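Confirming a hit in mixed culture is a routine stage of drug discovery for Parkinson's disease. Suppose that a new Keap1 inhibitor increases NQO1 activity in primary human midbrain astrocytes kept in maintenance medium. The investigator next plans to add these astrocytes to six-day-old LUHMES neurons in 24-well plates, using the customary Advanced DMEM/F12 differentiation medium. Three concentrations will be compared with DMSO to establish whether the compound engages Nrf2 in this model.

This design can make a good compound look inactive. The neuronal medium can itself raise astrocytic Nrf2 activity to an apparent limit, leaving treated co-cultures at about the DMSO level. Further replication cannot restore the difference. Because the elevation requires neither neurons, cAMP nor GDNF, the basal medium is the first thing to change.

Begin with astrocyte monocultures at the intended density and exposure time, in maintenance medium, differentiation medium and Neurobasal with B-27. Apply DMSO or 10 nM CDDO-Me for about 30 hours, measure NQO1 in the linear range, and calculate two quantities:

B = DMSO in test medium / DMSO in maintenance medium

F = CDDO-Me / DMSO in the same medium

A large B with F close to 1 suggests saturation. Attribute the elevation to Nrf2 only if Nrf2 siRNA removes it and non-targeting siRNA does not. Adopt a medium that keeps B near 1 and preserves F.

Neurobasal with B-27 is the leading candidate, although its modest support applies to astrocytes alone with 20 mM added KCl. Verify neuronal differentiation and induction in the co-culture before choosing replicate numbers.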